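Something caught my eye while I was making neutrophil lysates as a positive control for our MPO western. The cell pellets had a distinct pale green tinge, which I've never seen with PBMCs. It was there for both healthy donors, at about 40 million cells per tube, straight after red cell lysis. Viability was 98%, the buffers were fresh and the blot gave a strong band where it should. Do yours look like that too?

A pale green tinge is normal for a neutrophil pellet, and it comes from the very protein you're blotting for. MPO carries an unusual haem group that makes it green, and it accounts for up to about 5% of a neutrophil's dry weight, so 40 million cells are plenty to show the colour once the red cells are gone. It was originally named verdoperoxidase for that reason, and it also gives pus its green tint.

PBMC pellets look off-white because lymphocytes lack MPO and monocytes carry much less. With 98% viability and a strong band at the right size, you have nothing to change.

Since these lysates will be your ongoing positive control, freeze them in single-use aliquots at -80°C with protease inhibitors, including AEBSF or fresh PMSF. Neutrophil serine proteases degrade proteins quickly after lysis, so heat each aliquot in sample buffer as soon as it thaws.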